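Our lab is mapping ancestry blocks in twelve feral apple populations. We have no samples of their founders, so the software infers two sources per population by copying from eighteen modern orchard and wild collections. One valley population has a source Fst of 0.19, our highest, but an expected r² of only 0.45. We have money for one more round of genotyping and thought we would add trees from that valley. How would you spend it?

Find out first whether you need different reference collections. Your model sees the founders through those collections, and a large Fst between founders does not mean that any collection favours one over the other.

1. Give each segment its likeliest ancestry, a or b. Confirm that the rarer source receives more than a trace, or that 0.19 means nothing.
2. Compute F, the Weir–Cockerham Fst, from each source to each collection p. Let sample sizes vary by site, and total the numerators and denominators before taking their ratio.
3. Calculate Rst = mean of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) across the eighteen collections.
4. Rank all twelve populations, as there is no pass mark.

If the valley ranks low, especially with one collection closest to both founders, spend the money on new candidate donors. If it ranks high, investigate ancient mixing or a very small minor contribution.

Rst tracks expected accuracy only loosely, and its usefulness may not carry over to apples. Before ordering, simulate crosses, remove their parent collections from the donors, and compare true accuracy with the probably optimistic expected value.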